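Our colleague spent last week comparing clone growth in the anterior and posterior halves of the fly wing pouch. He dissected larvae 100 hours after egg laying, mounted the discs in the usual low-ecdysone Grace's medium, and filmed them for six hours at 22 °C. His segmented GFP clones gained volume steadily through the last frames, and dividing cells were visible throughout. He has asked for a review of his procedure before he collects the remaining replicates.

The procedure is suitable, and he should continue with the same medium. The concern with this recipe arises in long cultures of young discs, around 72 hours after egg laying, which can look healthy while their growth fades. Extracellular adenosine may contribute, and adenosine deaminase at about 8.3 ng/ml is the first supplement to test there. His discs are 100 hours old. The medium was developed mainly for older discs, which can grow without the enzyme, and his recordings give no reason to doubt it.

The remaining replicates should follow these steps.

1. Induce sparse cytosolic GFP clones 12 hours before dissection, so that neighbouring clones remain easy to separate.
2. Buffer 47 ml of Grace's medium with 5 mM Bis-Tris, bring it to pH 6.6–6.7, and filter it.
3. Mix in 2.5 ml of fetal bovine serum and 0.5 ml of 100× penicillin-streptomycin. Add 20-hydroxyecdysone to 20 nM on the day of use.
4. Dissect at the same age as before. Secure the discs beneath a porous polycarbonate membrane on spacers about 50 µm thick, checking that the tissue is not squashed.
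5. Acquire spinning disk stacks with 1 µm steps every 10 minutes for six hours at 22 °C. Keep a few siblings unimaged as a routine check on light damage.
6. Segment the clones in three dimensions and average three consecutive frames for each hourly volume, which reduces segmentation noise.
7. Calculate ln(V₂/V₁)/(t₂ − t₁) for every hour, and inspect the time course before averaging.
8. Compare anterior and posterior clones within each disc, counting discs as the independent replicates.

He can then report the comparison as planned, stating the larval age, culture temperature and recording length alongside the rates.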